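A molecule looks scarce when the part used to detect it is buried. For example, lipid-anchored proteins are identified by their entry into a detergent layer. When they clump, some stay in the water and appear to lack anchors, probably because the lipid is tucked inside. Unfolding with guanidine restores their entry. Any assay needing an exposed feature can thus treat folded and unfolded material differently.

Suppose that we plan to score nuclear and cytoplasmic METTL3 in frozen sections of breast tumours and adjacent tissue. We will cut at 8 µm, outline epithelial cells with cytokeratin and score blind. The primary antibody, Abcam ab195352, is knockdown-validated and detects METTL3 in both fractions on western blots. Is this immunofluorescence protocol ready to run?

The evidence for detecting both pools comes from unfolded protein, whereas sections retain folds and partners that can obstruct binding. The blot corresponds to the guanidine-treated sample and the section to the untreated one. Tumours rich in cytoplasmic METTL3 might therefore be scored as purely nuclear.

In cultured cells, ab195352 stains nuclei well but largely misses the cytoplasmic pool, possibly through masking. Suspect this in sections too. Antigen retrieval is not an established rescue, so qualify another antibody first:

1. Titrate Proteintech 15073-1-AP on control and METTL3-depleted cell pellets, processed like the tissue.
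2. Include breast cancer cells treated for 24 hours with 5 mM aspirin and 3 mM nicotinamide, which should show cytoplasmic staining.
3. Confirm that shift by fractionation with purity markers and, if possible, by staining tagged METTL3.
4. Score tumours once these agree, recording each compartment separately.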